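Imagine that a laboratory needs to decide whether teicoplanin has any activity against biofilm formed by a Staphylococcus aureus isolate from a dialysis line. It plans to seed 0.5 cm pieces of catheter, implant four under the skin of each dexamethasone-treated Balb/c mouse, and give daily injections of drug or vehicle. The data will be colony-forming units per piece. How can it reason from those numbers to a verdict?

Most people would implant whole tubes, compare treated with untreated counts, and read no difference as no activity. That reasoning requires an active drug to show itself on whole tubes, and it may not. The related drug vancomycin can fail against S. aureus on intact pieces but lower counts on pieces split lengthwise. Whether splitting accounts for this remains unsettled.

A negative verdict thus needs a test on both forms. If they were tested in different runs, form would be confused with run, and if in different mice, animal variation would blur the comparison. Each mouse should therefore carry two of each.

To make them comparable, use one batch of tubing and split half the pieces along every channel before seeding. Soak all pieces overnight in fetal bovine serum, add 10⁶ cells/mL for 90 minutes at 37°C, and rinse. Plate extras to see that they are evenly colonized. Implant into separate pockets, turning each split piece so its lumen lies down against tissue.

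Around day 3, when untreated counts stop rising, start vehicle, teicoplanin or a reference in separate groups of several mice. The reference shows whether the model can respond, and five days of twice-daily intraperitoneal vancomycin at 55 mg/kg against this isolate alone is one option. Document plugging and orientation at explant.

The forms may support different burdens, so each needs its own baseline. Average the two log10 CFU values for each form in each mouse, then compute:

Reduction for a form = vehicle group mean for that form − treated group mean for that form.

Do this separately for each drug, and repeat the pilot to see whether the pattern holds.

Three decisions follow for teicoplanin. With no reduction on either form, review dose, susceptibility and biofilm tolerance. With similar reductions, stay with whole tubes. With a clearly greater reduction on split pieces, note any lower baseline that could have eased the drug's task, move to split pieces, and conclude that it acts on tissue-exposed biofilm.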